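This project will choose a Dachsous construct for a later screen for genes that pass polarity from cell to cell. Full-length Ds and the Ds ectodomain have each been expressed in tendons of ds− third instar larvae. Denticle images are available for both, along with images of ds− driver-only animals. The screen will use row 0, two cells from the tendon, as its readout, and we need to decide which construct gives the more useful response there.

**Rationale.** The screen requires a row 0 response that depends on signalling. Distant rows can also change in ft− larvae, which cannot form Ds–Ft bridges, so choosing the largest raw shift could commit us to screening a nonspecific effect.

**Additional animals.** Each construct will be driven in ft− larvae. Because ft− and ds− patterns differ, these controls will have their own ft− driver-only baseline. Backgrounds will be matched. We will begin with five larvae per genotype and set final numbers from their variance.

**Measurement.** A blinded scorer will verify distances from cell outlines and record (anterior − posterior)/(all denticles, including sideways ones) per row and larva.

**Primary estimate.** For each construct, we will subtract its shift from baseline in ft− from its shift from baseline in ds−, with confidence intervals across larvae. This assumes comparable nonspecific effects. In row 0, negative values mean turning toward the tendon.

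**Decision.** A construct qualifies only if its corrected row 0 interval lies below zero, row 1 also responds, row 0 tracks row 1, and adjacent ft− rows are not clearly repolarised. If neither qualifies, the screen will be postponed, although weak relay would remain possible.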